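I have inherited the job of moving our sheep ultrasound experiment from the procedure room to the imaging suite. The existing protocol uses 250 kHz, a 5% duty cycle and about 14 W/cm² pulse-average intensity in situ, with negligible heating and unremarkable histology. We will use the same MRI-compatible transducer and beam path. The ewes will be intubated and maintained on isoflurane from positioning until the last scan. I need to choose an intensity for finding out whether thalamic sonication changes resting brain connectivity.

Does this move give me any reason to lower the dose? It would if the ewes were going to be conscious during sonication. Awake sheep can respond with head shaking or sudden movement to settings that leave tissue intact, possibly because they feel something at the scalp. I would then try brief exposures in each animal and expect to settle near a third of our present intensity.

But these ewes will be on isoflurane for every exposure. We developed the settings under anesthesia and will use them under anesthesia, so there is no waking tolerance to establish. Cutting the intensity would only risk weakening the effect I am trying to image.

I will keep 14 W/cm². Before the first session I will check the output with the scanner-room cabling, and for each ewe I will verify coupling and targeting. I will hold anesthetic depth and ventilation steady, since both affect the imaging signal. Then I will compare connectivity before and after sonication across randomized on-target, intensity-matched off-target and no-ultrasound sessions.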